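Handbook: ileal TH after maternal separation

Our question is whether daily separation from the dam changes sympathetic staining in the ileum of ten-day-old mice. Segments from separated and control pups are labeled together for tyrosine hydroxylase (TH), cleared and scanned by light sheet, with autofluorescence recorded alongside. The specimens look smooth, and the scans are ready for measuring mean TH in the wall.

A quick outline could mistake dissection damage for a separation effect, because smooth-looking ileum may have lost its outer muscle and myenteric plexus.

1. Working blind, rotate a 3D surface model of both channels. It reveals missing muscle that micrographs barely show.
2. Restrict the mask to wall where both plexuses are complete, so that all pups contribute the same layers.
3. Trim incoming mesenteric bundles with TH showing, since outlining without it can leave these bright structures inside.
4. Average the original TH signal over what remains, so that region size does not drive the result.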